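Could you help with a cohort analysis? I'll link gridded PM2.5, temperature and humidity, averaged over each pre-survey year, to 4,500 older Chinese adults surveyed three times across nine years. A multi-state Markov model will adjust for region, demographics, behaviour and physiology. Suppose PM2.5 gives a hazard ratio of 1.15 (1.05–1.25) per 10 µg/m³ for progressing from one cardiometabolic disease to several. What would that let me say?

You could say that, among older Chinese adults with one cardiometabolic disease, each 10 µg/m³ higher annual PM2.5 was associated with a 15% higher hazard of progressing to several, after adjustment for your covariates. The data would be compatible with an increase of about 5% to 25%, which supports PM2.5 as a risk factor for cardiometabolic multimorbidity.

The estimate belongs to that particular transition. The multi-state model treats first onset separately, so whether pollution also affects healthy people depends on the hazard ratio for that step. It also describes a rate, so it does not mean that 15% more people will progress. To convey the absolute difference, use the fitted model to give transition probabilities at two realistic concentrations. If the association is log-linear, a 20 µg/m³ contrast corresponds to a hazard ratio of about 1.32.

These diseases develop over many years, so it is natural to ask whether a one-year average captures the relevant exposure. For the window to change your conclusion, people would have to rank quite differently on one-year and multi-year averages. That is unlikely here. Annual averaging removes the seasonal swings, and differences between places reflect terrain, industry and heating, which persist. Even when concentrations fall nationally, the more polluted places tend to remain so, and most older adults stay at the same address. You also update exposure at each survey. A longer window might shift the size per 10 µg/m³ somewhat, but should give much the same association, so the annual mean is a reasonable measure of long-term exposure.

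As this is an observational cohort, use the language of association. A suitable sentence would be: "Higher annual PM2.5 exposure was associated with progression from a single cardiometabolic disease to multimorbidity (adjusted HR 1.15, 95% CI 1.05–1.25, per 10 µg/m³)."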